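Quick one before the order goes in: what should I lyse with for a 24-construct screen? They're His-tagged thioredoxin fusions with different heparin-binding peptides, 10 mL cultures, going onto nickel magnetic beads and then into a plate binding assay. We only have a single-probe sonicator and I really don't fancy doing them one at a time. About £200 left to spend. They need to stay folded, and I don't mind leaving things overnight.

Use lysozyme, a freeze-thaw and a mild detergent, with a nuclease, then add salt before clearing. All 24 can run in parallel. Order lysozyme, Triton X-100, a little sarkosyl (N-lauroylsarcosine) and a small vial of Benzonase or a generic equivalent, which should fit your budget. DNase I is cheaper but leaves RNA, which your peptides may bind.

1. Pellet the cultures and freeze overnight at -80 °C, or -20 °C if necessary.
2. Resuspend each in 0.7 mL of 50 mM Tris pH 8, 100 mM NaCl, 2 mM MgCl2, 0.5% Triton, 0.2 mg/mL lysozyme, 25 U/mL nuclease and 1 mM fresh PMSF. Leave out EDTA, which strips nickel.
3. Shake for 30 minutes at room temperature. If they remain stringy, give them longer, and if lysis looks poor, freeze and thaw again.
4. Add NaCl to 1 M and imidazole to 10 mM, and mix for 10 minutes. Salt goes in now because it inhibits the enzymes, but it is needed before spinning to release basic peptides from debris and nucleic acid.
5. Spin cold at top microfuge speed for 15 minutes, then bind the supernatants to beads for 30 to 60 minutes.
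6. Wash three times with 1 M NaCl and 20 mM imidazole, then once in assay-strength salt, all without detergent. Elute in 100 µL with 300 mM imidazole.

Lysozyme itself binds heparin, so keep those salt washes and take thioredoxin without a peptide through as your negative control. On a gel, lysozyme runs at 14 kDa, possibly close to your fusions. Desalt or dilute the eluates equally and match protein concentrations before the assay.

BugBuster or B-PER with nuclease is a good alternative if you prefer something ready-made, with the same salt step. If your assay is very sensitive to detergent, omit Triton and use three freeze-thaws.

Try the control and your most basic construct first, comparing pellet, supernatant and unbound fraction against a sonicated sample, so you know you aren't losing the strongest binders.

Cationic fusions can be soluble yet bind nickel poorly, possibly because the tag is masked, and sarkosyl can help. Include a Triton-free pilot tube, and at step 4 use 500 mM NaCl and 0.2% sarkosyl, mixing for 15 to 18 hours at room temperature before spinning. Put 0.2% in the elution too, then dialyse it out, since an anionic detergent could compete with heparin. If recovery improves without clipping or loss of binding, treat all 24 that way.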